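Virus-like particle assays are used to ask whether an inhibitory effect carries from one set of cells into the next. Giving the recipients extra replication proteins brightens their reporter, but can erase the inhibition even though less reporter genome arrives, probably by relieving competition. In general, a system working under favourable conditions can deliver normal output despite a real shortfall.

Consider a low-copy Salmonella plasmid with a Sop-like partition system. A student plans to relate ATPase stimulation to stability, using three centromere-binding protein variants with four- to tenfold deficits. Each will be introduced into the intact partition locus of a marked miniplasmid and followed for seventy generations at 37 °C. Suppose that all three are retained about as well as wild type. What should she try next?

The intact locus may resemble the well-stocked recipient, with retention as its undimmed reporter. She would then be wrong to call ATPase stimulation unimportant. The analogy cannot choose her remedy, however. Supplying proteins separately conceals the viral effect, whereas in mini-F it exposes defects, for reasons still unknown.

In mini-F, genes expressed beside their centromere can mask substantial weakness, and a constitutive promoter changes little. Moving the operon to another plasmid turns barely visible effects into increases in loss of several hundredfold. She should check whether her system does likewise.

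She needs a test plasmid that keeps the centromere but has no partition or killing genes, and a compatible low-copy vector bearing each whole operon. After adjusting expression until wild type gives full stability, she should measure loss with selection for the supply vector alone. Each mutant's rate relative to wild type is then reported beside the empty-vector ceiling and the native-locus result.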